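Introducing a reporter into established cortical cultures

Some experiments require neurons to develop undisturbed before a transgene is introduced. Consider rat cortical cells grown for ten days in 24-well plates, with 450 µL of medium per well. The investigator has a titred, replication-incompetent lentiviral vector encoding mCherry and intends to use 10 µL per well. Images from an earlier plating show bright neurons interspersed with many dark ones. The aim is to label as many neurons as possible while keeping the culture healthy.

Most people first pipette the vector straight into the medium. This avoids toxic additives such as Polybrene, but leaves transducible neurons unlabelled. Maturing neurons build a hyaluronan-rich matrix whose pores can be smaller than the vector. Digesting it during exposure can lift coverage from roughly three neurons in five to roughly four in five.

1. On the day of use, dissolve bovine testicular hyaluronidase in complete medium at 90 U/mL. Divide the units required by the lot's activity to find the mass. For example, 10 mL requires 900 U, or 1.2 mg at 750 U/mg.
2. Leave 290 µL of conditioned medium in each well, which is 300 µL minus the vector volume.
3. Add 150 µL of warm enzyme stock, then 10 µL of vector, and rock gently. The final concentration is 30 U/mL. No preincubation or wash is required.
4. Keep enzyme and vector on the cells for at least 48 hours. Afterwards, replace one-third of the medium twice weekly.
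5. Measure death in spare wells with propidium iodide and Hoechst three and seven days after treatment.
6. Seven days after treatment, divide the number of cells positive for both mCherry and NeuN by the number positive for NeuN. Counting all cells would include glia.

Where possible, run sister wells at 0, 10 and 30 U/mL. Expect the best coverage at 30 U/mL, without detectable extra death. Go no higher, because 100 U/mL can injure young cultures and 300 U/mL kills most cells.

Hyaluronan also influences neurite growth and synaptic function. Compare your readout with and without enzyme, reduce or omit it if the readout shifts, and treat all experimental groups alike. Avoid it when intact perineuronal nets are essential.

Supporting evidence is sparse, and preservation of fine morphology is untested. The benefit declines with age, so verify efficacy and safety beyond 12 days in vitro.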